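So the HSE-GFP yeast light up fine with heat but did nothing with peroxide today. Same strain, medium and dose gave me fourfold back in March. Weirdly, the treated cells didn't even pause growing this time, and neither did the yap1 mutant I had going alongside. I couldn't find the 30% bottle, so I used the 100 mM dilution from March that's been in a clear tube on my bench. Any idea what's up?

Your March dilution has almost certainly decomposed. Dilute peroxide keeps poorly in light at room temperature, and the yap1 mutant should be hypersensitive, so its uninterrupted growth suggests the cells got very little oxidant.

1. Find or replace the 30% stock, which is about 9.8 M. For 100 mM, add 10 µL to 970 µL of pure water just before use. A new bottle of pharmacy 3% peroxide, about 0.88 M, will do as a stopgap, although it contains stabilizers.
2. For a quick confirmation, add catalase or a dab of yeast to the old and fresh dilutions. The fresh one should bubble, while the old one should do little. For a number, dilute each tenfold and read A240 in a quartz cuvette, where 10 mM gives about 0.44 over 1 cm.
3. Repeat with the March dose, plus half and double that, alongside untreated cells, a heat control and the yap1 mutant. Match the March cell density, since dense cultures clear peroxide quickly.

If verified peroxide still leaves the mutant growing, recheck the dosing arithmetic and try fresh medium, making sure it has no scavengers such as pyruvate. Keep the concentrate dark at 4°C and discard dilutions at the end of the day.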